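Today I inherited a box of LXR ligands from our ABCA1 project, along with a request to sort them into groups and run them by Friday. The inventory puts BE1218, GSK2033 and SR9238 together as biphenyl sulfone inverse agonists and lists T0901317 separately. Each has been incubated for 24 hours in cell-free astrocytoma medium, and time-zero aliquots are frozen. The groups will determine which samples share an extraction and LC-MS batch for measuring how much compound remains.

My first thought is that those three sulfones do not always belong together. When groups are meant to represent raised or lowered ABCA1, a common scaffold and an inverse agonist label can mislead. On the limited evidence available, BE1218 partially activates the reporter in astrocytoma cells, while GSK2033 and SR9238 suppress it. For that kind of job, I would group by signed responses in the intended cells and look to LXRβ coactivator recruitment for support.

These groups, however, only organise a chemical measurement in medium without cells. No promoter is being read, and nothing depends on whether a compound activates the receptor. Chemical similarity is a sensible basis for sharing an extraction and a gradient, so I will keep the inventory's grouping.

I will run the sulfones in one batch and T0901317 in another, with blanks, an internal standard and a calibration curve for each compound in matching medium. After checking recovery, I will divide each 24-hour concentration by its time-zero value and report the percentage remaining for each ligand.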